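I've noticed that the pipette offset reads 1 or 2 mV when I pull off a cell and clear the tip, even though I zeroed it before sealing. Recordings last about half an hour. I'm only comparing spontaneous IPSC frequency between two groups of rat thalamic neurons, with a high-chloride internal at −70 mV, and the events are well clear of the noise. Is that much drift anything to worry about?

No, 1 or 2 mV over half an hour is normal, and you can keep those recordings. With chloride reversing near 0 mV, it changes your driving force by about 3% at most. Since your events are well clear of the noise, that should have a negligible effect on how many you detect.

Note the final offset for each cell and carry on without correcting for it. Series resistance, temperature and the time after break-in at which you measure matter more, so keep those comparable between groups.

If the drift starts exceeding about 5 mV, rechloride the pipette wire and check the bath reference.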